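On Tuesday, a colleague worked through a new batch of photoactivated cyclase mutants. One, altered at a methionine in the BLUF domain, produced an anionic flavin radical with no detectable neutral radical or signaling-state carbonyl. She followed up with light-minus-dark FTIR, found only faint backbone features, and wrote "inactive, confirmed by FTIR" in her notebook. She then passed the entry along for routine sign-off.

The word "confirmed" should come out, and "inactive" must wait. FTIR subtraction hides molecules that were active before illumination, while pulsed measurements can overlook a low yield that builds up under a lamp. Nearly normal catalytic efficiency is still possible, though how often this happens is unknown.

She should check for a slight visible red shift during sustained light, then run ATP titrations under continuous illumination regardless. Matching dark assays and wild-type controls will reveal any raised basal activity. Sign off once the entry gives absolute rates and, if measurable, kcat and KM.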